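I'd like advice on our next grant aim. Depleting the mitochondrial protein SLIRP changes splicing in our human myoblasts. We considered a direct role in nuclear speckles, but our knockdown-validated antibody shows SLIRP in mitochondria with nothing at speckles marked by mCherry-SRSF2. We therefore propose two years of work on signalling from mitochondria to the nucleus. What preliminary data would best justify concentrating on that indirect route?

The customary support would be your knockdown validation plus an anti-mCherry stain showing that speckles admit antibodies, but both can pass while SLIRP within speckles remains invisible. One establishes the specificity of the signal you see, and the other establishes penetration. Neither excludes masked SLIRP epitopes.

Your aim depends on that negative, so challenge it first. Tag SLIRP with GFP, removing its mitochondrial targeting signal while sparing the antibody's epitopes. Prepare myoblasts carrying this construct alone or with the speckle marker, and run your existing SLIRP stain with far-red detection. Use modest expressers, check that diffuse fusion is labelled, and image native protein at its own exposure. Select speckles by GFP and compare background-corrected speckle-to-nucleoplasm ratios between GFP and antibody.

Enrichment in both lets you cite "no detectable enrichment" of endogenous SLIRP in favour of the indirect route. If only GFP is enriched, or the construct avoids speckles, keep both mechanisms in the proposal and budget for endogenous tagging. Little is known about how common this blindness is, and green speckles would not themselves prove a direct role.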